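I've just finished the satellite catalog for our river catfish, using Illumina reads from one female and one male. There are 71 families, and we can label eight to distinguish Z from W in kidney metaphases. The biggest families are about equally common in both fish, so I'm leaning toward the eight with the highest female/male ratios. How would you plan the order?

Keep four slots for highly and moderately abundant tandem families, whatever their ratios, favoring any on relatives' sex chromosomes. Autosomal copies can swamp a W block, and equal amounts may occupy different arms of Z and W. Even your top ratio, with megabases behind it, could be an autosomal polymorphism.

Use the other four for normalized ratios of at least 2, below 0.75, or no male reads. Try abundant families first, but keep rare, strongly female-biased ones as possible W-exclusive probes. The split is a judgment call, so compare signal positions in several fish per sex.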